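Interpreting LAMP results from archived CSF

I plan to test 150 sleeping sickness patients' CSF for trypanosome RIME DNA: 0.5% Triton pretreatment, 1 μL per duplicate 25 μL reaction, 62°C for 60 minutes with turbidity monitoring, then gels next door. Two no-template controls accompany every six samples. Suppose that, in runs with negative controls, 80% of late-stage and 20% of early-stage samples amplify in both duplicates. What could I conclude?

RIME is a multicopy element in Trypanozoon genomes, and Triton lyses parasites so that their DNA disperses through the sample. A 1 μL aliquot can therefore amplify even when it would rarely contain a whole trypanosome. LAMP also makes enormous amounts of product, so opening tubes for gels raises the question of carryover into later reactions.

Here, turbidity is read in closed tubes, gels are run in another room, and about 50 no-template controls are spread through the study. For random carryover to make both duplicates positive in even 20% of samples, it would have to hit roughly 45% of tubes. You would see controls failing routinely and many discordant duplicates. It would also have no reason to favour late-stage patients fourfold. With clean controls and agreeing duplicates, carryover is not a credible explanation for this pattern.

You could conclude that trypanosome DNA is detectable in the CSF of most late-stage patients and a minority of early-stage patients, so positivity is strongly associated with late-stage disease. Against conventional staging, that corresponds to 80% sensitivity and 80% specificity, which you should report with confidence intervals based on each group's size.

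A negative result would not exclude late-stage disease, since one in five such patients is missed. The early-stage positives could reflect CNS involvement missed by microscopy and cell counts, or DNA that entered from blood, since LAMP detects DNA whether or not living parasites are present.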